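A chemist firing aluminum at fluorinated liquid salts would naturally assume that the more fluorine a surface exposes, the more aluminum monofluoride it yields. Yet scaling from one family, the bistriflimides, can overpredict the yield from another, the triflates, about tenfold, probably because competing reactions or product loss intervene.

Similarly, the pressure that stiffens a pure lipid is a fair guide for tiny, empty membrane discs. Embed a protein and the disc can stay fluid well beyond that pressure, probably because neighbouring lipids remain disordered. Both predictions carry along unstated properties of the material that supplied the numbers.

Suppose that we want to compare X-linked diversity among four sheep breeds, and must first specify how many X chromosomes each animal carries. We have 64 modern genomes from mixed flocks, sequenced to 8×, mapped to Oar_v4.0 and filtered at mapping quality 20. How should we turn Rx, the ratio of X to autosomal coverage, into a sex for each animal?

Converting a ratio into a category takes a boundary, and any ready-made boundary assumes that new cases score like the old ones. Here humans are the reference salt or the pure lipid, and the inherited rule requires a confidence interval above 0.80 for females or below 0.60 for males.

The analogy cannot say where sheep will fall. Processed this way, ewes average about 0.74 and rams 0.42, possibly because the assembly is incomplete. The human rule would leave typical ewes unassigned, removing the animals that contribute two X chromosomes apiece.

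We therefore take our cutoffs from the sheep. For each animal, divide X reads per base by the corresponding value for each of the 26 autosomes. Rx is the mean, and its standard error (SE) is the standard deviation divided by √26. Plot all 64 values, confirm two modes, and place two cutoffs in the gap. Start with XX when Rx − 1.96 × SE exceeds 0.65 and XY when Rx + 1.96 × SE is below 0.50, leaving the rest undetermined.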